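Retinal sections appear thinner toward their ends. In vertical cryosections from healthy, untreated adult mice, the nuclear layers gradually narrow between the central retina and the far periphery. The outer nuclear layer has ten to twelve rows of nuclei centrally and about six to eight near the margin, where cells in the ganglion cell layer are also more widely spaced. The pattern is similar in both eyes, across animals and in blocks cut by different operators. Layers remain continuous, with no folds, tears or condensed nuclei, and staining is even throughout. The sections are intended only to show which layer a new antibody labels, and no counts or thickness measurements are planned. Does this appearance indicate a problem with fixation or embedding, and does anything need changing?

No, this is normal anatomy, and nothing needs changing. The mouse retina thins from center to periphery as cell densities fall. Ten to twelve rows of photoreceptor nuclei centrally, tapering to six to eight near the margin with a sparser ganglion cell layer, is what you should see in a healthy adult.

Fixation and embedding faults usually produce holes, tears, separated layers or patchy staining, and tend to vary between blocks. Your smooth, reproducible gradient and even staining point to well-preserved tissue.

Go ahead with the antibody. For the clearest layer assignment, use sections through or near the optic nerve head and image the central to midperipheral retina, where the layers are thick and easy to separate. Include DAPI and a section without primary antibody, imaged at the same settings, since photoreceptor outer segments can autofluoresce. If the primary was raised in mouse, that control will also reveal blood vessels labeled by the secondary. Scan out to the margin once to check that your chosen field is representative.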